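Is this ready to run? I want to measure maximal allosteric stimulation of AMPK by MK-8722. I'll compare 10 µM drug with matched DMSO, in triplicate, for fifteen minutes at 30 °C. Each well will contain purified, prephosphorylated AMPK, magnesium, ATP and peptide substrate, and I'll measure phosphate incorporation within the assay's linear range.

You are assigning a generous dose's whole effect to one mechanism, which can mislead when the dose also injures something the readout depends on. In cultured muscle cells, 10 µM MK-8722 impairs respiration and can activate AMPK a second way, by raising AMP. That is why cell experiments use the lowest effective dose, around 1 µM, and watch for rising Thr172 phosphorylation.

That second route, however, needs mitochondria maintaining the ATP supply. Your wells contain purified enzyme, and their ATP comes from a pipette, so there is no respiration to impair. Go ahead at 10 µM, and report the activity relative to DMSO as direct stimulation.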